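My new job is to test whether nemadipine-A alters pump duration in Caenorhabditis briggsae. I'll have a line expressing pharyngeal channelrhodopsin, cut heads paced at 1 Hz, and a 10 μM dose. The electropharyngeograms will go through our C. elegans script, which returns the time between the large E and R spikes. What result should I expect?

The script ends its count at the biggest closing signal, which needn't be the last one. If a sequence is timed only partway, a slower finish reads as no change.

In C. elegans, R is the corpus repolarizing, and the terminal bulb follows at the faint r spike. There, nemadipine-A can lengthen paced wild-type pumps without clearly shifting R. So I suspect I could get a flat result and wrongly call C. briggsae insensitive. I can't predict the real effect, since labs' findings are mixed and even its direction depends on genotype.

To find out, I'll look for a small recurring spike after R, with matching polarity, and mark it blind. As this is another species, I'll also film the grinder, averaging many contractions from onset to maximal displacement, which should agree with E-to-r. I won't write "duration unchanged" on E-to-R alone.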